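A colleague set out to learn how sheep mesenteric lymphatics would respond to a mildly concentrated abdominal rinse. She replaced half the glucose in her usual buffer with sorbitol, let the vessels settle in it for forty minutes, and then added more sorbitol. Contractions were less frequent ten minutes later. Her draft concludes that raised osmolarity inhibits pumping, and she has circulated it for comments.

The conclusion does not yet follow, because sorbitol dose and osmolarity rose together. In rat diaphragmatic lymphatics, sorbitol can remove up to about half the contraction rate with no osmotic change. Whether sheep vessels share this sensitivity is unknown, but her baseline may have been depressed and her challenge may have deepened that depression. Percentages of baseline would retain the error.

She should repeat the work with mannitol, in this order.

First, she should compare her glucose concentration with about 5 mM and adopt a level that leaves frequency intact. High glucose suppresses some lymphatics, including mouse popliteal vessels.

Second, she should prepare control and test solutions from a single base with fixed salts and glucose. The mannitol required, in mM, is approximately the target osmolarity minus the measured base osmolarity. An osmometer should confirm each solution. Adjusting NaCl would introduce ionic effects.

Third, she should test the substitution itself. At 37°C, vessels get 5 minutes in glucose-only buffer and 20 in mannitol control at the same osmolarity, with non-suppressive glucose throughout. Others stay in glucose-only buffer. She can use the period over which the groups agree.

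Fourth, the forty-minute settling period must take place in glucose-only buffer. Even in rat diaphragm, mannitol with 16.5 mM glucose is reliable for only about 20 minutes, so merely changing the sugar alcohol could leave her out of time before recording starts. A 5-minute mannitol baseline and one challenge per vessel must fit inside her validated period.

Finally, she should compare frequency each minute with baseline and time-matched mannitol controls, reporting peak and late values. One reading can miss a response that changes direction.

The slowing may or may not survive, since hyperosmotic responses vary between laboratories. Her revision should also acknowledge that high mannitol doses are not proven fully inert.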